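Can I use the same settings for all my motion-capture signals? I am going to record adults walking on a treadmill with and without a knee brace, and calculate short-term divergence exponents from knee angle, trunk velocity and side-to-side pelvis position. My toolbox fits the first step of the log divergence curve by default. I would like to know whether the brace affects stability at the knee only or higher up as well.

Most people accept one step for everything, but equal time need not cover equal parts of different curves. With treadmill force plates in healthy adults, the fast rise is over by around 0.5–0.75 stride for vertical force, yet continues for 1.5–2 strides for lateral centre of pressure and longer for fore-aft. Your marker signals could have quite different timings, so find them first.

Run a few people through your pipeline and plot each curve until it is level. Superimpose the step and stride fits, then try slightly shorter and longer windows. Also draw a fit covering 10–90% of the rise. I would tentatively define that as running between the first crossings of 10% and 90% of the distance from the starting value to the maximum, which makes the limits independent of units. It is a practical option, without any guarantee of better reliability.

Keep the default if it sits within all three fast rises and the slopes are steady. If not, use the 10–90% fit, state your limits and curve length, and show whether the brace effect survives both analyses.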